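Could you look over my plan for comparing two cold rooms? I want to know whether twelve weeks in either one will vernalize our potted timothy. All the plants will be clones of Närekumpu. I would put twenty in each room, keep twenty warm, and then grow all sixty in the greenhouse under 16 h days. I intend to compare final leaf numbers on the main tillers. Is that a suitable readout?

In most greenhouse-grown timothy clones, final leaf number barely moves with chilling, even when cold makes a large difference to heading. That is why a screen of assorted accessions has to be judged by heading in chilled and unchilled plants, since leaf counts would make many responders look indifferent to cold.

You are using only Närekumpu, however, and it is one of the occasional accessions whose leaf number does fall after chilling. Your readout is valid for this material, whatever keeps the counts flat in the others.

Use vegetative plants of similar size and assign them at random to the three groups. Tag the main tillers and mark their leaves from the start, so that none are lost from the tally. Bring both chilled groups out on the same day and mix them with the controls on the 16 h bench. Then compare each room's mean final count with that of the warm plants. If a room gives clearly fewer leaves, conclude that it vernalizes your plants.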